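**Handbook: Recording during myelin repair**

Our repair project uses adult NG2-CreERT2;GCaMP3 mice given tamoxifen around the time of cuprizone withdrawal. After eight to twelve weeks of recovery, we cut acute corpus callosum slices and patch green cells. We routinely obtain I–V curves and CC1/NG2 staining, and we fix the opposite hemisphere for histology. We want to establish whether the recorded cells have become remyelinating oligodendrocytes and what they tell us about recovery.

A cell counts as remyelinating only when it can be connected to a sheath. A linear curve and CC1+/NG2− staining are acquired earlier, during differentiation. Moreover, this reporter loses brightness as oligodendrocytes mature, so the cells that completed repair may be the hardest to find, however long recovery lasted.

1. Add biocytin to the internal solution, so that one cell's branches can be distinguished within the tract.
2. Include myelin basic protein (MBP) in the panel with CC1 and NG2, because it reveals sheaths. Distribute markers across cells when they will not fit together.
3. Give primary antibodies four nights with 1% Triton to reach the fill. Look for stained myelin nearby at that depth. Without it, you cannot distinguish absent MBP from failed staining.
4. Acquire confocal sections at roughly 0.3 µm intervals and inspect them singly. Surviving myelin can falsely appear attached in a projection.
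5. Sort the cells using all the evidence, since currents alone are ambiguous. Rectifying NG2+/CC1− cells with sodium currents are precursors. Linear CC1+/NG2− cells bearing ramified, MBP-negative branches are premyelinating. Any cell whose fill extends into MBP+ sheaths is remyelinating.
6. Log linear CC1+/NG2− cells without MBP or sheath data as "differentiating (putatively premyelinating) oligodendrocytes," their most likely identity. Mention selection by native fluorescence, because it shapes the sample.
7. Stain the opposite hemisphere with anti-GFP and anti-MBP, and compare its stages with the patched set. The dimming is known only qualitatively from cortex and may differ during repair. Sheath-bearing cells that emerge only after amplification suggest it applies here too.
8. Judge recovery from the fixed tissue, because a patched sample without remyelinating cells does not show that repair stalled. To record those cells, switch to a reporter whose brightness you have verified in mature oligodendrocytes.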